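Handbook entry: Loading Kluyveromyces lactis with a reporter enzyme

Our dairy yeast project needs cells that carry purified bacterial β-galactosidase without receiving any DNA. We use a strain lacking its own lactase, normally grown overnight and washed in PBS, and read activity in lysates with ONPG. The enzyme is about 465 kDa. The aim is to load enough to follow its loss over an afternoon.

1. Compare suspension buffers first, because buffer is likely to matter most. Resuspend washed, YPD-grown cells at 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0, or PBS. Include early-log (OD600 below 1) and mid-log cultures, since growth phase also affects uptake.
2. Keep the walls. The peptide reagent Xfect loads intact *Saccharomyces cerevisiae* and *Candida utilis* about as well as spheroplasts, so digestion probably adds only work and fragility.
3. Mix 4–5 µg of enzyme with Xfect, allowing 30 minutes at room temperature for complexes to form. Add to cells for an hour at 30°C. Include a peptide-free control for background.
4. Wash with PBS, apply 1% trypsin for five minutes at 37°C, wash again, and lyse. Washing alone leaves surface enzyme.
5. Calculate OD420/(minutes × assay mL × OD600) and convert with a standard curve. Assay free enzyme in both buffers so that altered activity is not mistaken for delivery.

These conditions come from *C. utilis*, so let step 1 decide what suits *K. lactis*.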